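When early third instar Drosophila larvae are punctured in a drop of PBS for sterile or septic injury, gut and fat body can burst through the wound, costing you animals and the tissue you meant to sample. Puncturing under mineral oil may prevent this, although the size of the benefit, and whether the medium matters more than technique, are not established. Why oil would help is unknown. Aqueous buffer remains right for rinsing, sorting or coating intact larvae, and for terminal dissection.

In larvae about 72–78 hours after egg laying, wounding under oil yields usable samples 6–48 hours later. Here is one way to do it.

1. Place 50 µL of mineral oil on a stack of eight parafilm sheets.
2. For septic injury, briefly dip larvae in Enterococcus faecalis at OD600 10 in PBS, then move them into the oil. Put sterile injury and unwounded groups directly into clean oil.
3. Puncture laterally in abdominal segment 7 or 8, using a tungsten carbide needle with a 1 µm tip.
4. Hold every group, including unwounded controls, in oil on ice for ten minutes, then transfer them to fresh food.
5. Discard larvae with extruded tissue, and sample wounded animals only if they bear a melanized clot at the puncture.

Include unwounded and sterile injury controls at every time point. In the larval fat body, sterile wounding lowers midway and raises Pcyt1 transcripts for roughly the first day, much as E. faecalis infection does, so these changes alone do not show infection.

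Coated larvae punctured in oil carry, on average, more than ten times the uninfected background of E. faecalis 16S rRNA after six hours. Whole-larva measurements also count surface and swallowed bacteria, so add a coated, unwounded control to identify wound infection.

Before a full experiment, including one with another stage or pathogen, have one person puncture about 30 larvae in each medium, alternating PBS and oil with the same needle, site and ice hold. Count extrusions and next-day survivors with clots. If both media do badly, work on needle depth and handling, and if both do well, keep your usual one. Where organs burst out in PBS, make puncturing under mineral oil the first thing you try, and adopt it when it leaves clearly more intact survivors.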